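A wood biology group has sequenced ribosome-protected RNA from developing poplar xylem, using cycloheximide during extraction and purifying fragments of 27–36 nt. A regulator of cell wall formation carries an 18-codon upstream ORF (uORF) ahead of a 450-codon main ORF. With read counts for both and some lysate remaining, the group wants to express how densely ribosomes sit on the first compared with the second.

The standard estimate divides one read density by the other, which wrongly takes equal recovery for granted. A ribosome protects about 28–36 nt when its A-site is occupied and 21–25 nt when it is vacant. Both occur with cycloheximide, but this gel keeps only the former.

Let U and M be the total monosome footprints per codon on the uORF and main ORF, and let u and m be the fractions that are long. The library records densities proportional to uU and mM. The observed ratio is thus R = uU/(mM), and, ignoring disomes,

**U/M = R × (m/u).**

Short footprints can be enriched over early codons, which make up all of this uORF but little of the main ORF. Then u falls below m, and R is too small. Hypothetically, m = 0.9 and u = 0.75 would require multiplying by 1.2.

Neither fraction is available from the existing reads. Sequence 20–38 nt, verify short-read periodicity, and calculate long/(long + short) in each region. The bias is inferred and labs report mixed patterns, so your measured factor may be close to one.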